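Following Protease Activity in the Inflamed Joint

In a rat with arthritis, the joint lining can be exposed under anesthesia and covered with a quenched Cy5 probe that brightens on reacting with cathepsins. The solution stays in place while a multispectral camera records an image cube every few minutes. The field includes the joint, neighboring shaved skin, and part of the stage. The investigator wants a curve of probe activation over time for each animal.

Treat the probe as two fluorescent substances. Intact probe still glows, and its spectrum can be shifted from that of activated probe. A fit with one dye spectrum counts most of this glow as activation. Subtracting the first frame removes only a constant, so later pooling in the joint overstates activity, while drainage or consumption understates it.

Keep all settings identical. For Cy5, use 10 nm steps from 630 to 850 nm.

1. Before application, record each rat's autofluorescence and the bare stage in one cube.
2. Apply probe to the joint and to skin that does not activate it. Immediately record the skin as the intact reference, and compare it with probe in a tube. Inflamed tissue may react too quickly to serve here.
3. Record the activated reference over the joint at peak activation. Tissue captures binding and optical effects that purified enzyme may miss.
4. Subtract the matching autofluorescence from both probe spectra.
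5. Fit every cube with this fixed library and nonnegative weights: I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
6. Sum only the activated component over the treated region and subtract its pre-probe value. Divide by area, and by applied volume if it varies, then plot against time.

Before accepting the curves, confirm that the peak-normalized probe spectra differ by more than replicates do. Skin should stay low in the activated channel while the joint rises. Include an inhibitor control, since solvent and concentration also shift spectra, and analyze any rinsed joints separately.

Evidence for the shift is limited to one probe and instrument, and the gain over baseline subtraction is unknown. Fit with and without the intact component to see how much it matters. If the spectra are indistinguishable or their weights trade erratically, use one dye spectrum with baseline subtraction and the inhibitor control.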